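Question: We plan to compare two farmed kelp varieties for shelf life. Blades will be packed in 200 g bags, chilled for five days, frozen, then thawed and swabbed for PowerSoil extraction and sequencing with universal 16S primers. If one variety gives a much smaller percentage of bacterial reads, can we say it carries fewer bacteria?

Best answer: You would be rubbing a surface that contains DNA your assay detects. Whenever sampling damages such a surface, its contents compete with the target, so percentages partly reflect the damage.

These primers amplify chloroplasts, and swabbing probably releases them by breaking kelp cells. A more delicate variety could therefore look cleaner while carrying just as many bacteria. Load needs a separate cell count.

For the community profile, washing can give fewer chloroplast reads, even after freezing. Shake 1.5–5 g in sterile phosphate-buffered saline with 1% detergent–enzyme biofilm remover (BFR Peroxyvir) for two hours at 25 °C. Clear debris at 300 × g for 15 minutes, then pellet the supernatant at 10,000 × g for 10 minutes. Bead-beating soil kits can add chloroplast carryover, so try QIAamp Fast DNA Stool. Accept its low yield, since removing inhibitors matters more with kelp.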